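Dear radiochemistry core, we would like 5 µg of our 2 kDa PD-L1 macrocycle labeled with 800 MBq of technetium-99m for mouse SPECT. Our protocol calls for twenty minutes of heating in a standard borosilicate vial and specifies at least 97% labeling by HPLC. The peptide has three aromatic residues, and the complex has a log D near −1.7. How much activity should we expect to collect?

Your protocol exposes a few micrograms of material to several square centimeters of supposedly inert solid. Surfaces bind weakly at a great many points, which can be enough to strip a dilute solution. Pharmacologists meet this when a nylon membrane, meant simply to let drug through, retains some during a release test.

Here the solid is your vial, and aromatic residues can stick even when the complex as a whole prefers water. HPLC samples only what stays dissolved, so a forecast of 776 MBq would probably leave you booking animals you cannot inject.

Please budget on less than 160 MBq before decay. Untreated glass can retain over four fifths of such a preparation, though that figure is unreplicated. We suggest silanized glass and 15 µg of peptide, giving about 107 GBq/µmol. Modest carrier need not cost you signal, because tumor uptake can be highest at intermediate molar activity, but confirm this by biodistribution. Before promising a quantity, we would assay the withdrawn product and the emptied vial from a full-sized batch.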